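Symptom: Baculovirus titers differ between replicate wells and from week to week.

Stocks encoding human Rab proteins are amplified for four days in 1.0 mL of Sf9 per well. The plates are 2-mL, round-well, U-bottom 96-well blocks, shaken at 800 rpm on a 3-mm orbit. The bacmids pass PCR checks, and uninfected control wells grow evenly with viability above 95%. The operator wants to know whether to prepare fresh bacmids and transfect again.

Blaming the bacmids would wrongly treat the healthy controls as proof of adequate mixing. Infected Sf9 swell and can settle at speeds that suspend uninfected cells, making amplification erratic.

Repeat the amplification at 1,200 rpm, and keep that speed for expression, including in Hi5. Do not reduce it for fear of shear. As the figure has only one laboratory behind it, check wells containing swollen cells immediately after stopping. Sediment, or an upper-liquid count that rises after resuspension, shows settling. Suspect the bacmids only once that is excluded.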